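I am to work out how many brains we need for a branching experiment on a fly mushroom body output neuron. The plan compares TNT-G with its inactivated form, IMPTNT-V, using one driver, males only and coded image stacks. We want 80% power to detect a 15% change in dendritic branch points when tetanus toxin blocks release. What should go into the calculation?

Before entering 15%, I should ask what it is measured from. My only reference is another treated group, and if that drifts toward the treatment, the available difference contracts. Antiviral coatings can look useless this way, because the bare steel used for comparison also reduces recoverable virus during prolonged wet contact.

Should IMPTNT-V move a quarter as far as TNT-G, my gap would be about 11%, needing roughly 1.8 times as many brains. I would have planned an underpowered experiment.

That quarter is only an illustration. IMPTNT-V can alter branching slightly, possibly through leftover activity, but evidence is scant and no standard allowance exists. I'll pilot three matched genotypes, adding reporter-only flies, and keep all three afterwards. I'll apply the 15% to TNT-G versus reporter-only, allow for a smaller gap between the toxins, and budget enough brains to bound IMPTNT-V's own shift. All three comparisons will get confidence intervals.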